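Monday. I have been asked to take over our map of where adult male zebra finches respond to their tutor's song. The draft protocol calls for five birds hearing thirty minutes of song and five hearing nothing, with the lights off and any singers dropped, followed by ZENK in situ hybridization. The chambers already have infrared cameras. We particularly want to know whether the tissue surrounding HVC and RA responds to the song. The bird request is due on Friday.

The natural move is to order ten birds and subtract silence from song. But darkness won't keep them still. Playback could set half or more hopping, and hopping induces ZENK just lateral to HVC and RA, right beside the auditory shelf and cup. I could end up calling all of it auditory.

Merely saving the video won't help. It has to decide who counts and how many I order. I'll pilot the playback, estimate the fraction p that stay awake, silent and still, and request 5/p listeners. For now I'll budget at least ten, though the evidence for that rate is thin, plus spare controls.

I'll have hops, steps and wing movements counted blind for the session and the previous hour. Before seeing any sections, I'll fix one cutoff from resting controls for both groups. My map will be still listeners against still controls, with nuclei, shelf, cup and lateral tissue measured separately. I'll process the movers as their own group and report their number, since I may be selecting less responsive birds.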